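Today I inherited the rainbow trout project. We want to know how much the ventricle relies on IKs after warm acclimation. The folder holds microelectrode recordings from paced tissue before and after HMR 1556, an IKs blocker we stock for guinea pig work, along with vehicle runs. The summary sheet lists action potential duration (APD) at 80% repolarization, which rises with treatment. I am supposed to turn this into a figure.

Labeling that rise as the IKs contribution would assume that the drug acts in trout as it does in mammals. I cannot assume that. JNJ303, a potent blocker of human IKs, hardly touches the zebrafish channel and still lengthens zebrafish action potentials.

My first job is to find where the extra time falls. I will extract APD25 and compare each heart's change in APD80 − APD25 with the vehicle runs. Losing IKs should stretch that interval and lower APD25/APD80. An early delay with an unchanged late phase would suggest another target.

Then I need fresh tissue. I will block IKr with E4031, wait for a steady duration, and add HMR 1556 on top. With less repolarization reserve, true IKs block should produce a larger percentage prolongation. Shape alone cannot separate the two currents.

These expectations come from zebrafish and may not carry over to trout, so I will also request voltage clamp of trout Kv7.1 with and without KCNE1. Until all three lines agree, my axis will read "APD80 change with HMR 1556."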